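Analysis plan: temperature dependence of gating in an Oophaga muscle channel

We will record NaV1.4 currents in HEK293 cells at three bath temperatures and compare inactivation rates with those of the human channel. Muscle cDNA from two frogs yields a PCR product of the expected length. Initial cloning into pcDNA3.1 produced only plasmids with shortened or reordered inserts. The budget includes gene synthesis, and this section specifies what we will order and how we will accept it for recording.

The routine choice would be a gene optimized for human codon usage, on the assumption that a synthetic version will clone cleanly. Such a gene can still rearrange in E. coli, possibly because optimizing for expression leaves or introduces repeats and cryptic promoters. We will instead make the DNA as different from the native sequence as practical while preserving the protein.

1. We will establish the reference by sequencing the cDNA PCR products directly, because bacterial clones may already be corrupted.

2. For every amino acid, we will select the synonymous codon with the most differences from the native codon. Ties will be resolved away from any other version that has failed. This is the central design decision.

3. We will edit out new repeats, promoter-like motifs, extreme GC content and runs of rare codons, giving up as little divergence as possible.

4. We will score each candidate as identity = matching bases / coding length. No safe cutoff is established, so we will take the lowest practical score and confirm an identical translation.

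5. We will order that exact sequence with the supplier's automatic optimization switched off.

6. We will regrow a correct clone to confirm that it stays intact. Every preparation intended for transfection will be digested and fully sequenced.

7. We will measure peak current divided by cell capacitance alongside mock-transfected cells. A stable frog construct may give severalfold less current than human NaV1.4, so a small signal will not itself be taken as evidence of rearrangement.

8. Once currents clearly exceed background, we will fit inactivation time constants at each temperature and compare the two channels.

The basis for this design is qualitative experience with closely related frog genes in one vector. The mechanism and the divergence needed are unknown, so step 6 will decide whether it has worked. The recoded gene will support conclusions about the protein, but not about native codon usage or RNA regulation.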